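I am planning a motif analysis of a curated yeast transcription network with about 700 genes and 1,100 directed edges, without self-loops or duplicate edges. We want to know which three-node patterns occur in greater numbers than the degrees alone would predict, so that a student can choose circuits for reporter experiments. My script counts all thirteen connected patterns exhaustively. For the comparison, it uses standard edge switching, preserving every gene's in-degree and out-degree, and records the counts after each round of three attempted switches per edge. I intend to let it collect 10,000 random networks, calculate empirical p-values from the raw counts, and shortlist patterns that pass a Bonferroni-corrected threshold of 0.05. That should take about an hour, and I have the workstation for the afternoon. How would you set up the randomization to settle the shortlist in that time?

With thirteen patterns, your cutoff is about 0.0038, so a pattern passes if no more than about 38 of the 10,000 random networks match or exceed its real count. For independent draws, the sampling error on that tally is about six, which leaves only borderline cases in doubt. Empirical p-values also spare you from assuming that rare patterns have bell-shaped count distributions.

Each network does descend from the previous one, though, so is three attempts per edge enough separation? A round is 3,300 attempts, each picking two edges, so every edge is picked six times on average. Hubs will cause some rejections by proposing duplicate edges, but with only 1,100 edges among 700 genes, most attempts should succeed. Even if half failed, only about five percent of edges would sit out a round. An edge can be swapped without changing any pattern count, however, as when two regulators trade targets that have no other connections. So this arithmetic can't establish that the counts are independent. Switching samplers have been found, in limited experiments, to get stuck among similar networks on some inputs, badly enough that a pattern looks convincing in one run of 10,000 and fails in the next. Nothing you've described says whether yours will, and a stuck chain can look perfectly steady when examined alone.

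Spend the spare time on four chains with different seeds, each collecting 5,000 networks. That takes about two hours even on one core, and still resolves your cutoff, which becomes about 19 networks with a sampling error of about four. Keep the counts separate, overlay the four histograms for each pattern, and compare their centers, spreads and verdicts. Agreement doesn't prove uniform sampling, but it is reasonable grounds for shortlisting the patterns that pass every time.

If the distributions disagree, raise the switching tenfold, both before and between samples, and rerun all four for tomorrow. No reporter should be built around a pattern whose significance still depends on the seed.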